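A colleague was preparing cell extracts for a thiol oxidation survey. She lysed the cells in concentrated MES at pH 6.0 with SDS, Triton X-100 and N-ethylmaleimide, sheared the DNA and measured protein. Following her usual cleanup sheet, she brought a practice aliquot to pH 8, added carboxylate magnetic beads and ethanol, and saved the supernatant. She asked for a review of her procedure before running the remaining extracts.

The main correction is to drop the pH adjustment. Her cleanup is SP3, which typically captures at least nine tenths of the protein directly from this buffer and tolerates 100 mM N-ethylmaleimide. Raising the pH adds handling and makes any unblocked thiols more prone to oxidation.

Her sheet follows common advice, and the negative charge on both beads and SDS-coated protein can make any departure seem risky. However, neither charge nor a folded protein's solubility is a good guide here. Capture most likely comes from denatured protein aggregating in ethanol.

She should take an unadjusted aliquot containing 200 µg in 200 µl and mix it for five minutes with 2 mg of beads in 40 µl. After adding 400 µl of absolute ethanol, she should shake for five minutes and separate for two. Dividing the protein mass in the supernatant by the input gives her loss, provided that her assay standards contain the same detergents and solvent.

She should not claim that acidity improves binding. The evidence supports only compatibility, and anything below pH 6.0 would need its own pilot.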